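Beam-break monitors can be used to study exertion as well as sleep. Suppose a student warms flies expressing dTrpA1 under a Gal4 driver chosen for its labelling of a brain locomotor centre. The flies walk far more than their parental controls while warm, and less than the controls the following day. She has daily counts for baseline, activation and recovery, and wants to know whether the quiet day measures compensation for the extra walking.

Warming activates every labelled neuron. Assuming additivity, the activation effect is therefore brain₁ + cord₁, and the recovery effect is brain₂ + cord₂. Large brain₁ and negative cord₂ would mimic compensation, and parental controls cannot separate them.

Removing the cord terms does. Repeat with and without tsh-Gal80, confirming by GFP that cord labelling disappears and brain labelling remains. For each phase, subtract the matched control's change from baseline from the experimental change, and test whether Gal80 alters it. Undiminished walking without the later lull argues against compensation. This extends limited sleep evidence, so let the cross decide.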